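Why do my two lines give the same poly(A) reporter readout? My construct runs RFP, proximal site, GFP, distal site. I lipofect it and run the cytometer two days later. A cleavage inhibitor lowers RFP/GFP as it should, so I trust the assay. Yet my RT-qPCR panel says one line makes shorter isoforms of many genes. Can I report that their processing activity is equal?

Two days after lipofection, your signal comes almost entirely from free plasmid, whereas your RT-qPCR measures genes in chromosomes. Transient reporters can flatten real differences between lines. Your inhibitor check shows that you can detect inhibition within a line, which does not validate a comparison across lines.

Put the same reporter into the genome before claiming equality. Clone it under a doxycycline-inducible promoter between piggyBac repeats, supplying rtTA and a selection marker. Also build a version without the proximal site. Co-transfect with transposase, making three independent pools per construct in each line. Select for roughly two weeks, until a parallel unselected culture given no transposase stops fluorescing on induction.

Induce both lines together for about 48 hours. Gate on RFP, find median log2(RFP/GFP), and subtract the matching line's control. If the plasmid was masking a difference, your short-isoform line should now score higher.

The evidence is narrow and the mechanism untested. Chromatin, elongation rate or copy number could matter, so don't assume that using less DNA will do the same job.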